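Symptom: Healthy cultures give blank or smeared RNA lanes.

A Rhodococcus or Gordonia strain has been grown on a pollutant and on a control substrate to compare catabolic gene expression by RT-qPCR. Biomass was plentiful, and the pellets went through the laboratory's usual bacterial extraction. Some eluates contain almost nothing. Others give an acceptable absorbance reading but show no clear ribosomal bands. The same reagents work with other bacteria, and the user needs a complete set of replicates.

This pattern usually arises when the cells are opened. Both genera have a mycolic acid envelope that can withstand freeze-thawing or a short, weak enzyme treatment, leaving the RNA inside. Millimetre-sized steel beads release it erratically, and most of those preparations are damaged, probably by shear. Extra force or guanidinium will not rescue them. The dependable remedy is a large excess of lysozyme followed by a silica column, which nearly always gives intact RNA.

1. Pellet roughly 10 mg of wet biomass and draw off all the liquid.
2. If fats have produced dense aggregates, wash with 500 µL of 0.1% Tween 80 and then 500 µL of 0.5% NaCl. Skip this for soft, alkane-grown clumps.
3. **Suspend the cells in 100 µL of lysozyme at 40 mg/mL and hold at 37 °C for 60 minutes.** Keep both the dose and the time. Leave out SDS, which offers no clear gain.
4. **Add the lysis buffer from a silica column kit and finish as the kit directs.** TRIzol is unlikely to give intact RNA from this digest.
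5. Digest with DNase and include controls lacking reverse transcriptase, since much DNA can carry over.
6. Look for about 100–500 ng/µL in 50 µL, A260/280 above 1.8 and A260/230 of 2.0 or more. On a gel, the 23S band should be about one and a half times as bright as the 16S band. Suspect degradation if the lane smears or the ratio is 1 or below.

Before repeating the experiment, estimate the success rate, p, on each class of substrate. With independent failures, four cultures give at least three usable extracts with probability p⁴ + 4p³(1 − p), about 95% when p is 0.9. Grow five if p is closer to 0.8.

Support for this procedure comes from one laboratory and does not extend to fine glass or zirconia beads, other genera or RNA-Seq. Expression might shift during digestion, so verify subtle or brief responses against cells stabilized at harvest.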